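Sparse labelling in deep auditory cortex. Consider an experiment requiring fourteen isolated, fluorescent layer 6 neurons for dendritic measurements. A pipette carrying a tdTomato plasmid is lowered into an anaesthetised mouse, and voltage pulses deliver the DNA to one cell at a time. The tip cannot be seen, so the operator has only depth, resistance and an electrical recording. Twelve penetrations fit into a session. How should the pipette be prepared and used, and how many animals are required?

The filling solution matters most. Saline or ACSF seems appropriate outside a cell, yet in mouse cortex either can give normal contacts and no labelling. Use internal solution: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and fluorescent dye, then filter.

Search at 15 mbar, advancing 2 µm per second until resistance climbs 8–10% above baseline. Release pressure without suction and record for 1–2 minutes. Test silent cells with single 2–5 ms pulses of 10–200 nA, abandoning those that never spike. Electroporate near −12 V with 0.5–2 ms pulses at 50 Hz for one second. Perfuse after 4–7 days.

Expect roughly two labelled neurons per twelve penetrations. If 70% are usable, fourteen cells require 14 ÷ (2 × 0.7) = 10 mice, plus pilots. Because the solution preference rests on one laboratory's experience, examine two or three brains before scaling up.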